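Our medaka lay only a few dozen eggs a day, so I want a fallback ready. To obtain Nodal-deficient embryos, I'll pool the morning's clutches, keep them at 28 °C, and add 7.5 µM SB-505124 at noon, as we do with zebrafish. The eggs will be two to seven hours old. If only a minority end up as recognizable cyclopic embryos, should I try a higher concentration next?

Dosing by the clock treats several developmental stages at once, and your habit comes from a species that may be more forgiving about that. If tolerance changes with age, a low yield can reflect which individuals survive, even when the dose is perfectly adequate.

At noon your oldest eggs will be blastulae, but the rest won't have got there. Unlike zebrafish, medaka treated that young are reported to break apart, for reasons still unknown. Counting only cyclopic embryos would make those losses resemble a weak response, and you could waste more clutches raising the dose.

Fix the stage first, preferably on the initial run. Keep clutches separate and drug-free until each reaches the blastula stage, meaning stages 10–11 by morphology, usually at 6–8 hours. Add 7.5 µM then, ahead of gastrulation, and leave it in. At about 45 hours, count disintegrated eggs separately and score the rest for somite loss and severe nervous system defects, since cyclopia is frequent but not universal. Raise the concentration only if these embryos survive with mild defects.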